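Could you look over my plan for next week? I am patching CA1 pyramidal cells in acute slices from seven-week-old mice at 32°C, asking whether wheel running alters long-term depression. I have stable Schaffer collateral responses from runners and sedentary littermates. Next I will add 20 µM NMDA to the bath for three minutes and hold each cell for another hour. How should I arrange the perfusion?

Most people would simply switch back to ACSF, but some neurons then depolarize permanently, probably because lingering NMDA keeps activating receptors. Dropping them may bias your sample toward resistant cells.

Instead, follow the three minutes of NMDA immediately with five minutes of 100 µM APV from a primed line, then resume ACSF. Use 1.3 mM Mg²⁺ and 1 mM ascorbate throughout. Depression still develops, provided this antagonist arrives as NMDA delivery ends and no earlier. The protection has not been quantified, so count cells that fail to repolarize in both groups.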